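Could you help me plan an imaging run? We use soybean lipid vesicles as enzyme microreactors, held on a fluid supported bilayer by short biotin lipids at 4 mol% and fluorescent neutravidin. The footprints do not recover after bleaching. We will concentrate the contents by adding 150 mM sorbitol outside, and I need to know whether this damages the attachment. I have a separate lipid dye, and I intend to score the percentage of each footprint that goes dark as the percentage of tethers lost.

That score would count relocated tethers as destroyed. Your shock should open water blisters, which stretch bonds and drive them intact into the remaining contact. Absent bleaching recovery does not rule this out, because thermal motion is a far weaker drive. Here is what I would do.

First, record both channels before adding sorbitol and from the first seconds afterward. Image unshocked vesicles identically to measure photobleaching.

Second, match dark spots to lipid domes. With your short, crowded tethers, expect small, closely spaced holes near the edge, nearly empty of neutravidin, around a largely intact centre.

Third, and most importantly, sum the background-subtracted neutravidin intensity over the adhered area. Redraw the outline in every frame, since the footprint should expand. A constant total supports displacement, while a drop beyond photobleaching suggests breakage. Use this as your damage readout. Conservation has been checked in relatively few vesicles, so establish it in yours.

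Finally, analyse later frames separately. Over several to tens of minutes, blisters may bud and bonds to the supported bilayer may really break.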